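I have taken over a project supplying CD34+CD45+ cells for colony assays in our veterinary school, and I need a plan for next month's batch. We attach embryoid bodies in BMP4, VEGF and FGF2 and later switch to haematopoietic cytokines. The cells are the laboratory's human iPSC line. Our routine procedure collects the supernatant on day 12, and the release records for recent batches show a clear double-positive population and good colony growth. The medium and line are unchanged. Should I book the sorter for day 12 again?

Yes, book day 12. An earlier harvest is needed when a human schedule is carried over to dog iPSCs grown as attached embryoid bodies. There, double positives can appear on days 6–7 and be gone by day 9, even as floating cells increase. Your line is human, and your records show that this same procedure delivers the right cells on day 12. You can proceed as usual.

1. Start with healthy, undifferentiated iPSCs, and form embryoid bodies at your normal size and density. Use recent batch yields to decide how many wells you need, with a few spare for staining controls.
2. Count days exactly as your procedure does, and reserve the sorter for day 12. Thaw the methylcellulose in the refrigerator the night before.
3. Follow the existing feeding schedule, taking care not to aspirate floating cells once they appear.
4. On day 12, collect the supernatant and rinse the wells gently to recover loose cells. Pellet the cells, resuspend them in cold sorting buffer, strain them and take a viable count.
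5. Stain with your usual human CD34 and CD45 antibodies and a viability dye. Include single-stain controls for compensation and fluorescence-minus-one controls for setting gates.
6. Exclude debris, doublets and dead cells, then sort the double-positive population into collection medium. Rerun a small aliquot to check purity.
7. Record the yield per well as the viable count multiplied by the double-positive fraction, and compare it with your release records.
8. Plate the cells in methylcellulose at your established density, keep the dishes humidified, and score colonies after 14 days.

There is no reason to add staggered platings or an early time course to this batch. Revisit the harvest day if you change the line or medium, or if yields drift outside their normal range.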